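A plant biologist would naturally assume that seedlings benefit from a few days of settling into their assay wells. Yet the longer Arabidopsis waits there, the weaker and later its daily rhythms are once recording begins. Confinement or age may contribute, but the cause is unknown.

A cell biologist might likewise trust full-serum agar to support a cancer line that normally grows in it. But several days beforehand in reduced serum can nearly eliminate its colonies, again for unknown reasons. Both researchers could mistake the aftermath of earlier conditions for a limit of the organism.

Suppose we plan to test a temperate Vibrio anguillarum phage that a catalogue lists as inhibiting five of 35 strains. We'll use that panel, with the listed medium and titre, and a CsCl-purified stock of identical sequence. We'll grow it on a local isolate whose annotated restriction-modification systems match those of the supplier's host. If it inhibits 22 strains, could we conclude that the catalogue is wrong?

We would have copied the test while changing what came before it, and you've just seen how earlier conditions linger. Our local isolate is the counterpart of the wells or the serum, and the zones are our rhythms or colonies. Only the pattern is shared: in phages, the suspected carrier is DNA methylation. If our host yields broader stocks, we would be rejecting a perfectly sound record.

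Both figures could be right. Propagation on another host can raise spot-test coverage from around 10% to around 70%, and sequence identity, purification and matching gene lists don't entitle us to expect agreement. Obtain the supplier's host, grow the phage on both strains, and spot the stocks together at equal titre in triplicate. Then passage each through the other host and retest. If the effect is reversible and non-genetic, the range should follow the most recent host.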